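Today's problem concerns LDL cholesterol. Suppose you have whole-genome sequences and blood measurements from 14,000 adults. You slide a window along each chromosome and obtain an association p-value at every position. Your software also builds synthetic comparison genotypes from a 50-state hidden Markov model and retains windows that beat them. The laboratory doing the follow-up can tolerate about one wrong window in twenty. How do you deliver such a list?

Typing 0.05 into the software is not enough. Paired with marginal p-values, these synthetic genotypes, or knockoffs, can exceed that rate for common variants as well as rare ones. One plausible account is that real windows echo nearby causal variants more strongly than their knockoffs, so errors go undercounted.

Use sequential regression instead. Cluster tightly linked variants. Regress each dosage successively on nearby correlated variants outside the cluster, including their knockoffs so far, and add permuted residuals to the fitted values. Generate five sets jointly.

Score all versions by ancestry-adjusted −log10(p). A window's margin is its top score minus the median of the others. With R real winners and K knockoff winners at margins of t or more, select the real winners at the lowest t giving (1 + K)/(5 × max(1, R)) ≤ 0.05.

Now comes the essential part: verify this generator with this score. Put hundreds of realistic simulated traits, built on your cohort's genotypes, through the pipeline. The fraction of selections lacking a causal variant, taken as zero for empty lists, should average 0.05 or less.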